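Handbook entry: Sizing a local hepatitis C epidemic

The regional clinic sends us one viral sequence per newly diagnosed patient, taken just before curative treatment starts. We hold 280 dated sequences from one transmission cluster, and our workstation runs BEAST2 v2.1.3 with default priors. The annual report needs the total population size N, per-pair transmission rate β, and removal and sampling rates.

1. Take removal and sampling rates from BEAST2's birth-death SIR model, which estimates them well. Even converged runs can put N about fivefold high and β tenfold low, so estimate those by approximate Bayesian computation, as follows.
2. Build a rooted, dated, bifurcating maximum-likelihood tree as the target.
3. Simulate ten trees per proposal, so lucky trees cannot dominate. Randomly prune each to 280 tips.
4. Ladderize all trees and divide branches by their mean length, making shapes comparable.
5. Measure similarity K by summing Δ = 0.35·exp(−d²/2)(1 + Δleft)(1 + Δright) over between-tree internal node pairs. Here d² sums squared child-branch differences; tips and mismatched child configurations score zero.
6. Average K(A,B)/√[K(A,A)K(B,B)] across simulations to obtain a normalized score k.
7. Using uniform priors and symmetric proposals, run 10,000 steps, accepting with probability min(1, exp[2(k_new − k_old)/τ]). Setting τ = 0.01 + 0.01·exp(−0.0025t) at step t gradually tightens the fit.
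8. Test both pipelines on simulated alignments resembling ours, because evidence is limited and other labs' results are mixed.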